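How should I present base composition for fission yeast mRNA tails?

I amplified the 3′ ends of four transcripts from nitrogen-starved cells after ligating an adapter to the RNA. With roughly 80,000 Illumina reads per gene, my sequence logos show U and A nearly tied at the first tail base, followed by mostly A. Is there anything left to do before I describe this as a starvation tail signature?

Most people would first tighten the quality filters, retrim and see whether the logo survives. Checking the boundary against the genome is worthwhile, but a surviving peak could still come from the preparation. Ligation-PCR amplicons can show this very pattern when other methods see little enrichment, and all 80,000 reads share one history.

Make a ribodepleted RNA-seq library from identically starved cells, plus fed controls if you want to attribute anything to starvation. Pull out reads spanning the UTR and tail. At each position, calculate the number with U over the number of tails extending that far. A few dozen per gene will distinguish a near tie from a rare event.

Present both methods side by side with raw counts, treating occurrence, abundance and placement as separate claims. Finding an occasional mixed tail does not confirm your peak. Sanger clones would inherit the ligation and PCR biases, so they cannot settle it either.

The discrepancy is thinly documented and unexplained, so your signal might be genuine. Call it a signature only if it replicates. Otherwise, describe it as a possibly technical amplicon result.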